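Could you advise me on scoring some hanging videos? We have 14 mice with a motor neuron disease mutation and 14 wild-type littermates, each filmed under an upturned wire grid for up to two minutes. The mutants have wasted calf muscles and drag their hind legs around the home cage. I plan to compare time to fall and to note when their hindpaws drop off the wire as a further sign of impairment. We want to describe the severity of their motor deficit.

Go ahead as planned. Hindpaws leaving the wire can mislead when mice are uncoordinated but still strong. In that case, healthy animals let go as they climb about, while ataxic ones stay attached and pause, so counting releases as failures penalises the healthy group.

Your mutants have wasted calves and drag their legs, so their dangling can reasonably be read as an inability to hold on. Use latency to fall as the main outcome, have someone score coded videos, and report the mutants' loss of hindpaw grip as supporting evidence of weakness.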